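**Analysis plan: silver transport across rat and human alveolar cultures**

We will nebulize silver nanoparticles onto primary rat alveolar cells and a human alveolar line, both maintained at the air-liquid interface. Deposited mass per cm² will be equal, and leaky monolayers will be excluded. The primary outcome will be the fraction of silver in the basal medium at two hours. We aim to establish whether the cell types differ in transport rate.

Equal deposits start more dilute and farther from cells under deeper surface liquid, which may delay transport, although this is untested for these cultures with silver. Immediately before dosing, we will pipette about ten spare inserts per culture and calculate depth as 10 µm per µL/cm², treating values under 10 µm as upper bounds.

If depths differ, we will compare the shallower culture with and without a matching top-up. If depths match or the addition changes nothing, we will investigate cells, secretions and coatings. If it delays transport, we will equalize depth and check whether the gap closes before drawing cellular conclusions.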